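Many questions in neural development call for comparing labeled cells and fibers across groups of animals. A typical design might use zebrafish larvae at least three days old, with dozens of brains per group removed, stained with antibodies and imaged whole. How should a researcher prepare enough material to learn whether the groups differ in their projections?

Each image ordinarily comes from a brain dissected by hand, making large series laborious. Larvae can instead be made to fall apart, liberating their brains intact.

Immerse anesthetized animals in 2% trichloroacetic acid in PBST (phosphate-buffered saline with 1% Triton X-100) for several hours at room temperature. Rinse and apply 1 mg/mL collagenase in buffered saline. At the first disintegration, or after 20 minutes, wash in PBST and swirl gently.

Because yield is undetermined and some antigens may suffer, begin with roughly ten surplus larvae, staining their brains alongside dissected siblings. Good recovery, structure and labeling justify treating the whole series, while signal surviving only in dissected brains means continuing by hand.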